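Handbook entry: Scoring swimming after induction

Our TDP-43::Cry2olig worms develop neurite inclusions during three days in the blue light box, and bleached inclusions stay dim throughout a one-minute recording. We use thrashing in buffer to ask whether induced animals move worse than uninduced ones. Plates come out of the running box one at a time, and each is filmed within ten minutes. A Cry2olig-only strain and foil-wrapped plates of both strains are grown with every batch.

Timing becomes a concern when live worms wait many hours between induction and testing. Inclusions that show no recovery from bleaching after six dark hours may nevertheless be gone at about twelve, so delayed assays need a measured lifetime. Our animals are filmed within ten minutes, which is far too soon for that slow loss to matter. Use the standard procedure without adding a dark time course.

1. Match all groups for age, temperature and feeding. Each of these affects swimming regardless of the transgene.
2. Image a few siblings as filming begins, counting inclusions over 20 micrometers of neurite from the cell body. Laboratories have had mixed results with these inclusions, and this routine check confirms that they are present in your batch.
3. Transfer the test worms into M9 buffer and let them settle for one minute. A constant settling period keeps the response to handling similar across groups.
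4. Film for 30 seconds, alternating among groups through the session. Alternation prevents changes in room conditions from favoring one group.
5. Count thrashes from coded videos, using one definition throughout, and double the count to obtain thrashes per minute. Coding keeps expectations out of the scores.
6. Compare illuminated fusion animals with their foil-wrapped siblings. The fusion harms neurons and movement even without light, so a wild-type baseline would exaggerate the effect of induction.
7. Make the same comparison in the Cry2olig-only strain. These animals can develop mild movement defects under illumination, which should not be attributed to TDP-43.
8. Repeat with independently grown batches, because worms sharing a plate also share its peculiarities.

Report the result as the swimming performance of animals carrying inclusions at the end of induction, and state the ten-minute interval in the methods.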